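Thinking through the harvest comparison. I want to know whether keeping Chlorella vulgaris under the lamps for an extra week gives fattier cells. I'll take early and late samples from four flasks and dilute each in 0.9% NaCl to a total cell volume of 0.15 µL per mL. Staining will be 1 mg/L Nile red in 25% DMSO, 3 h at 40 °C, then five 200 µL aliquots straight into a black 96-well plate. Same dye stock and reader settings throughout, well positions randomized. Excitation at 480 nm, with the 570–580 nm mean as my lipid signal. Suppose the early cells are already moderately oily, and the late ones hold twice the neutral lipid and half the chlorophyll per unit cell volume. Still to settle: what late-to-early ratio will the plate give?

Your dilution matches cell volume, so the late wells receive twice the neutral lipid. Three hours in warm 25% DMSO should let dye through the walls, and with no wash, both cells and any released droplets reach the plate, provided you resuspend before pipetting.

The dye can also remain in solution, stick to plastic or enter membranes. Uptake could become sublinear if droplets exhausted it, but lipid occupies only roughly 10–30 parts per million of the suspension, and DMSO helps maintain a dissolved reservoir. I would expect mild compression.

Other emission could be counted as lipid. However, chlorophyll emits near 680 nm, free dye is weak in watery solvent, and membrane-bound dye is shifted redward. Background equal to the early lipid signal would reduce the ratio to 1.5, but with already oily cells, a rough 10–20% is more plausible, giving 1.8–1.9.

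Finally, pigments absorb some 480 nm excitation, favouring the paler late cells. In such small cells, this dilute and over this short path, I estimate a boost of roughly 10%, which opposes the compression.

Expect a late-to-early ratio near 2, perhaps slightly below. Subtract a dye-only blank, and the plate should clearly show the fattier late harvest.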